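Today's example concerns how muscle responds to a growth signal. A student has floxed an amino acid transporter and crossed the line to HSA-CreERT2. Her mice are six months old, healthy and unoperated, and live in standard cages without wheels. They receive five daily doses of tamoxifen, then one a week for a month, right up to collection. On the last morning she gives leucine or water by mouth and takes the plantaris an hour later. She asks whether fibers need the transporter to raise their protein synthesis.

Should we object to those weekly doses? Recall when they cause trouble. The skeletal actin promoter is active in fibers, but it also comes on in satellite cell progeny as they differentiate. If you overload or injure a muscle with tamoxifen present, you may delete the gene in those cells too, probably before they fuse. A failure of fusion can then pass for a defect of the fiber. In that kind of experiment, you finish dosing about two weeks beforehand and measure whatever expression the incoming nuclei restore.

Now look at her animals. They are adults, and nothing has overloaded or damaged their muscles, so their satellite cells are overwhelmingly quiescent. An hour of leucine cannot produce a population of differentiating progenitors. She can treat the driver as fiber-specific and run the ordinary experiment.

First, she keeps her schedule and gives identical doses to Cre-negative floxed littermates, so that any effect of tamoxifen itself appears in both genotypes.

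Second, she verifies the knockout by testing for the recombined allele and for loss of the protein. Some intact allele will remain in whole muscle, since many of its nuclei lie outside fibers.

Third, she validates the line as anyone would. Laboratories differ on how strictly this driver stays within fibers, so she checks sorted satellite cells for recombination, and you should do the same with your own stock.

Fourth, she fasts all the mice for the same period, randomizes each genotype to leucine or water, and measures synthesis, for instance by puromycin incorporation over a fixed interval.

Finally, she tests the interaction between genotype and treatment, which asks whether leucine produces a smaller rise in the knockouts.

If it does, she concludes that existing fibers need the transporter for a full response. She has no need for a washout or a correction for added nuclei.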